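The gelatin assay is meant to measure how much matrix cells digest. I read that they make holes both underneath themselves and farther off, probably by releasing protease in vesicles. Distant digestion can shift much more, and pooling the holes blunts that difference.

My other reading concerned sexing fly brains. The best clues are male-enlarged regions that don't match the standard anatomical compartments, so measuring those compartments misses them. Both times, a convenient unit blends a strong difference with weaker ones.

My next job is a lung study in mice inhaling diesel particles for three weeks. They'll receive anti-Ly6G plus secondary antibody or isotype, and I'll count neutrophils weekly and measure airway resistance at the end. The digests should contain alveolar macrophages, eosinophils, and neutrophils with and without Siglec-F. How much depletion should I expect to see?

My convenient unit is the neutrophil gate. One subset could be the equivalent of the distant holes or enlarged brain regions, with the other muting its change. I'd then see a middling depletion and wrongly assume that it applied to both. Neither reading tells me which subset would respond.

For that I have only a lead from the nose, where weeks of this regimen can reduce Siglec-F+ cells more consistently than Siglec-F− cells. It's unexplained, and labs' results conflict, so I can only suspect it in lung and check. I'll exclude intravascular cells with injected anti-CD45, stain Ly6G intracellularly, and keep Siglec-F and CD11c out of the dump channel. Then I'll report each subset's count against matched controls on days 7, 14 and 21, before attributing any change in resistance.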